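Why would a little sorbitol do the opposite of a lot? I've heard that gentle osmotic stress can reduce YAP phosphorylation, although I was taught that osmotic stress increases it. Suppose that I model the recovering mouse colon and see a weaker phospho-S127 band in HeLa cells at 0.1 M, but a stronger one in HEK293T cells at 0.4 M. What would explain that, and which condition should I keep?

Both effects occur. Twenty minutes in 0.1 M sorbitol brings YAP phosphorylation down in HeLa cells, and 0.4 M drives it up in HEK293T cells.

The mild response requires OXSR1. In SW480 cells, an hour at 0.1 M increases active RhoB and F-actin through this kinase, and overexpressing OXSR1 reduces LATS and YAP phosphorylation through Rho and F-actin.

Why the directions differ is still open. The strength of the stress is one possibility. Another is basal phosphorylation, which shifts with serum and crowding. Your comparison changes both cell line and dose, so it can't show that dose alone flips the response.

Reports from different labs are mixed, so put one line through 0, 0.1, 0.2 and 0.4 M for 20 minutes at a single density and serum level. Read phospho-S127 against total YAP, and use CTGF or CYR61 expression to judge activity. Keep 0.1 M as your colon condition, because it approximates the osmotic rise early in regeneration.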